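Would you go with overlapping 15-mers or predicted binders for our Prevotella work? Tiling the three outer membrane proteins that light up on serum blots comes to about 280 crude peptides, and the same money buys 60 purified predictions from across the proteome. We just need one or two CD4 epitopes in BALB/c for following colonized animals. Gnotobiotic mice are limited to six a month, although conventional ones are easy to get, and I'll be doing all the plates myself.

I'd tile the three proteins. An IgG response makes them good bets for CD4 help, whereas 60 predictions across a proteome could easily all miss.

Do the discovery in conventional BALB/c mice immunized with killed Prevotella in adjuvant. Around day 10, test draining node cells by IFN-gamma and IL-17 ELISpot against 28 pools of ten, at 2 µg/ml per peptide. Duplicates with medium and whole-bacteria controls fit on one plate per cytokine.

That may find only strongly dominant epitopes, so also prime mice with pools of your best-predicted tiles to expand rarer cells. Recall their CD4s with peptides and separately with killed Prevotella to test natural processing. Both should exceed adjuvant-only controls.

Resolve positive pools, reorder the best few purified, and spend your six gnotobiotic mice confirming those in mesenteric nodes and colon, ideally by tetramer, since colonization can favor different epitopes.

Before ordering, check that uncolonized serum doesn't light up the same bands. If it does, or the band identities are shaky, predictions weighted toward abundant proteins become the better buy.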